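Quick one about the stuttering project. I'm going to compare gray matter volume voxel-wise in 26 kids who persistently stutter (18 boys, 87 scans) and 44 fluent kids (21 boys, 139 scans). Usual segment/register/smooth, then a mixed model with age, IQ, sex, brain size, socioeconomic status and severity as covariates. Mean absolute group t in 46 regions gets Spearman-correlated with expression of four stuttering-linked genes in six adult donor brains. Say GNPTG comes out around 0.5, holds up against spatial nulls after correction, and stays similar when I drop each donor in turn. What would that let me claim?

My first thought is the sex imbalance, with 69% boys against 48%. Could I be mapping sex differences? Sex and brain size are already in the model, and both groups contain both sexes. What remains, such as a sex-by-age effect, would have to be large and also resemble GNPTG's distribution. That seems unlikely.

Next I ask what the processing does besides its job. Segmentation, registration and smoothing leave different noise levels in cortex, deep nuclei and cerebellum, and absolute t reflects precision as well as effect size. Spatial nulls don't fully remove tissue-class contrasts, but a few noncortical regions would struggle to produce a rank correlation of 0.5 alone. A cortex-only rerun would show their contribution.

The severity covariate also does more than adjust. If controls score zero, it absorbs part of the group difference, so I'd centre it within the stuttering group, leaving controls at zero.

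With that coding, I'd claim that regions with higher adult GNPTG expression tend to show stronger gray matter differences in children who persistently stutter, beyond what spatial smoothness or any one donor explains. That supports GNPTG as a candidate, without establishing the direction of the volume change, altered expression in these children, or causation.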